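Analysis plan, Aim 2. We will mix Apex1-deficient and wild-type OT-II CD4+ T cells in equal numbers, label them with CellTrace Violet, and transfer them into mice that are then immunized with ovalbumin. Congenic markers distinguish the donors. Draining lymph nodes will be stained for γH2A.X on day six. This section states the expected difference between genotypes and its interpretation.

We predict stronger staining in wild-type cells, giving a knockout-to-wild-type intensity ratio below one within each mouse. Healthy dividing T cells are bright because γH2A.X reflects replication and repair signaling. Without Apex1, cells cycle less and abasic sites plausibly stay uncut, so staining falls while damage accumulates. We will therefore measure lesions separately, using an aldehyde-reactive probe on sorted day-five cells, alongside annexin V staining. Both should be higher in knockouts. Because findings differ between laboratories, a pilot including naive and activated wild-type controls will check the direction.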